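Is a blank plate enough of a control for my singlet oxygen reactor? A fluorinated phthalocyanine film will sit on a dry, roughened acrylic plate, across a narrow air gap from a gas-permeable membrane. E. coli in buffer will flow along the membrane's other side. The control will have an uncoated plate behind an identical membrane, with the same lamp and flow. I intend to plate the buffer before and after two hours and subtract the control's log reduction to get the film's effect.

Yes, that control suits your reactor.

Blank subtraction goes wrong when the bacteria meet different surfaces in the test and the control. Immersed in an E. coli suspension, bare roughened acrylic cuts the count by around half in two hours even without light, whereas the same material coated with ZnF16Pc leaves it almost unchanged until illuminated. Subtracting the bare result there removes about 0.3 log that should have stayed in, and the baseline has to come from coated material in the dark.

Your plate stays dry. Neither the sensitizer nor the solvents and washes used to apply it touch anything the cells can reach. Both suspensions meet the same membrane, tubing and chamber, so losses to those surfaces are shared. Because your control is lit, it also accounts for light alone.

Do at least three runs of each arrangement, calculate log10(count before/count after) for every run, and average within each group. Subtract the blank plate's mean from the coated plate's mean, and report that as the effect of the film.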